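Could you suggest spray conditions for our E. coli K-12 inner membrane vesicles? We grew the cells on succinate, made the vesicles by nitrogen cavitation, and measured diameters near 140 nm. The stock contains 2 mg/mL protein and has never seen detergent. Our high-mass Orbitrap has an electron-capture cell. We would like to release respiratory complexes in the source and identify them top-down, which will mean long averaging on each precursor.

Most people would first exclude all glycerol and add a powerful supercharger from a proteoliposome recipe. Those recipes cope with up to 1,000 lipids per protein, however, and your membranes probably have only 30–50. Such tightly packed vesicles should need less help releasing proteins and more help resisting aggregation. Plain glycerol offers both mild supercharging and membrane stabilization.

Wash your stock on a 100 kDa filter, then dilute to about 300 μg/mL in 500 mM ammonium acetate with a final 5% (v/v) glycerol. Load an uncoated 4–5 μm emitter and apply 1.2–1.5 kV through a platinum wire. Begin with desolvation at −160 V, the source at 300 °C and the collision cell at 5 V. Fragment each isolated complex by electron capture plus collisions, allowing about 2,000 microscans.

The concentration is only a working starting value, so run a matched sample without glycerol and compare both spray lifetime and the number of resolved complexes. Deeply buried proteins may go undetected either way, even if they are abundant.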